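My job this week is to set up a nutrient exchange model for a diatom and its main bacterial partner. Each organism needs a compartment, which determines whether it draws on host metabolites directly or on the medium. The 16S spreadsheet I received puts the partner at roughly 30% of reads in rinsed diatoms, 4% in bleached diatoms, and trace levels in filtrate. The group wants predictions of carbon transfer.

Those predictions depend on a location I do not have. Surface attachment fits the drop, but so does an internal bacterium with a plentiful extracellular stage, or one whose DNA the bleach reached. That damage is unproven and the evidence slim, so I cannot calculate an inside share. I will record both percentages, label the partner closely associated with location unresolved, and run the model with each placement. Before choosing between them, I will request taxon-specific fluorescence in situ hybridization with confocal stacks.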